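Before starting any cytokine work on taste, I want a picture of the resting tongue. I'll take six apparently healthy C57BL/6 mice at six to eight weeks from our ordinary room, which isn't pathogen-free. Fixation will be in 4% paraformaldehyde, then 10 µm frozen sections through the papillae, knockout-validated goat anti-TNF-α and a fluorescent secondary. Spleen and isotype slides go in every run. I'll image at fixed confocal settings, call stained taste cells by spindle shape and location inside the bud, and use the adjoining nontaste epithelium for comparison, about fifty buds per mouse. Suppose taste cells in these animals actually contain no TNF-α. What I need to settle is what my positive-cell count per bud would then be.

My readout is fluorescence from wherever the secondary binds, plus the tissue's own glow, so I need to ask what else could light up a spindle-shaped cell inside a bud.

White blood cells come to mind, since they make TNF-α and these mice aren't pathogen-free. To give a substantial count, though, they would have to sit inside many buds, hold detectable cytokine and look like taste cells. In healthy tongue they lie mostly in the underlying connective tissue and surrounding epithelium, and few enter buds. They are also generally round or branched, and at rest store little TNF-α. An obliquely cut dendritic process might occasionally fool me, but hardly bud after bud.

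Background is the other candidate. Knockout validation makes cross-reactivity unlikely, and an anti-goat secondary largely avoids the mouse-on-mouse problem. Autofluorescence or sticky secondary would show on my isotype slides, while the adjoining epithelium gives me the local background and spleen confirms that the staining worked.

So if taste cells contain no TNF-α, I expect essentially zero positive cells per bud, with perhaps an isolated stray among each mouse's fifty buds. Repeatedly finding bright spindle-shaped cells within buds would be good evidence that taste cells contain it.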